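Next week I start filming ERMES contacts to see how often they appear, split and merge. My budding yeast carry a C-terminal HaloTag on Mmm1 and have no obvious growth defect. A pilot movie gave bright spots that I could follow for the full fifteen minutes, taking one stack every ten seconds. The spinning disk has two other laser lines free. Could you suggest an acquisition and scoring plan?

Most people would begin by tracking every Halo spot, but some of those tracks may not be contacts. Expect about a quarter of cells with a C-terminal Mmm1 tag to contain foci that are off mitochondria and have no detectable partner subunits. Such strains can grow normally, and neither brightness nor persistence is known to identify the real contacts. A stray focus appearing would enter your results as a new tether.

I would move the tag to the C terminus of endogenous Mdm34 or Mdm12 and use a spare laser for a mitochondrial matrix marker. Cover the whole cell in 0.2–0.3 µm steps, and require each spot to border a mitochondrion in single slices throughout its track.

If you stay with Mmm1, make that same check, ideally put a second subunit in the third channel, and state what fractions of spots you discarded and of cells contained them.

Score an appearance only when the spot lasts one minute. For splitting or merging, require one minute in each state and confirm the event within one plane.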